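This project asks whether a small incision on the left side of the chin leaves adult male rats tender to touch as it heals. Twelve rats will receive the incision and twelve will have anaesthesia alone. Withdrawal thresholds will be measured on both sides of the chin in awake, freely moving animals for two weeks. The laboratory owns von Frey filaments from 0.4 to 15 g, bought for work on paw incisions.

Rats investigate approaching filaments, so we will spend about 12 days training them to rear and eat continuously from our fingers, exposing the chin. We will extend the filaments to 40 g, because thresholds during feeding average roughly 16–32 g and our set would cut off many readings.

Each side will be compared with its own baseline and with controls. After nerve injury, the uninjured side's threshold can rise, mimicking tenderness opposite. That evidence is limited and may not apply to incisions, so we will plot both sides separately before interpreting any difference.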